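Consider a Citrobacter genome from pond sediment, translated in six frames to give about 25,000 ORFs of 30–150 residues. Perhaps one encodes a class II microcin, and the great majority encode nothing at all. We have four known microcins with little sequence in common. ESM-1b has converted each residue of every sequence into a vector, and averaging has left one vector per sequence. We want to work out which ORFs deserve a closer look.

Averaging gives each sequence a vector with both direction and length. For query q and ORF x at angle θ,

‖q − x‖² = (‖q‖ − ‖x‖)² + 2‖q‖‖x‖(1 − cos θ).

Euclidean distance thus registers differences in both properties, whereas cosine sees only the angle. Normalizing to unit length leaves 2(1 − cos θ), which ranks exactly as cosine does.

Now suppose each unrelated ORF has probability p of outscoring the true microcin. Among N ORFs, its expected rank is about 1 + Np. A value of p that is harmless among hundreds can therefore bury it among 25,000. Cosine can fail this way for all four queries, making an empty shortlist weak evidence of absence. Lost length information is a plausible but unproven cause.

Accordingly, keep the raw vectors and sort ascending by √Σ(qᵢ − xᵢ)² or by Manhattan distance, Σ|qᵢ − xᵢ|. Inspect ORFs that several queries rank in their top two.

Algebra cannot guarantee success, and reports from different labs disagree. Check that known microcins retrieve one another in the top five at full genome size, with self-matches omitted.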